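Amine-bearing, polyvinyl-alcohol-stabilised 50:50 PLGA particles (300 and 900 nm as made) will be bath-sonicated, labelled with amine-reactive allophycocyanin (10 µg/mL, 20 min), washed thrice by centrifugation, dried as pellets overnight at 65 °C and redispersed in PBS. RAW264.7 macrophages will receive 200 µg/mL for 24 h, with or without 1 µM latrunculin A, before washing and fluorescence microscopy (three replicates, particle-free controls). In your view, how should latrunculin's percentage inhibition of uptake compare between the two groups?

If your particles reached the cells at their original sizes, I would expect latrunculin to inhibit the 900 nm group more, because larger particles depend more on actin-driven engulfment, while some 300 nm particles can enter by less actin-dependent routes.

But follow a particle through the preparation. It is packed against its neighbours by centrifugation, then held overnight at 65 °C. The glass transition of 50:50 PLGA is roughly 40–50 °C, and lower while wet. The particle therefore spends hours soft, with capillary forces pressing it into its neighbours as the water leaves. A thin polyvinyl alcohol coat is unlikely to prevent fusion under those conditions. Your sonication comes before this step, and adding PBS will not separate welded particles. The macrophages will probably meet irregular clumps, microns across or larger, in both groups.

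The same heating may denature allophycocyanin, which needs its folded structure to fluoresce well. That could leave a weak signal, with clumps stuck to cell surfaces further obscuring real uptake.

I therefore expect no dependable difference in percentage inhibition. Whatever uptake is measurable should be strongly inhibited in both groups, since both will need actin-driven phagocytosis, and the largest lumps will not be internalised at all. That similarity would say nothing about 300 versus 900 nm particles. Keep the labelled particles in cold suspension and use them promptly, or freeze-dry them with sucrose or trehalose. Confirm size and fluorescence after final redispersion, and use confocal sections to distinguish internal from attached material.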